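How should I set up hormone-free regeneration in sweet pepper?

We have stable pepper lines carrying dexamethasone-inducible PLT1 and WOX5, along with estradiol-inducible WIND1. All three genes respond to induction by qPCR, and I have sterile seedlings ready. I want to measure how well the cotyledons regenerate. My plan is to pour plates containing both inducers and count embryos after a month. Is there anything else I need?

Best answer: Keep the inducers out of the plates and deliver them from an alginate bead on each explant. In stable PLT1/WOX5 tomato, medium with 10 µM dexamethasone covers explants in globular structures that never reach the cotyledonary stage. A bead gives fewer embryos, but they can become plants. Beads also work in stable pepper with WIND1 co-induced.

1. Pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride.
2. Equilibrate the beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.
3. Soak them again in that medium with 10 µM dexamethasone, adding 1 µM estradiol for your WIND1. Although WIND1 matters little in tomato, don't assume pepper can do without it.
4. Lay young cotyledons on medium without hormones or inducers, and put a bead on the upper surface.
5. Look for embryos at two to four weeks. Pick them at the cotyledonary stage and grow them without inducer, allowing about eleven weeks from induction to rooted plants.

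Loading time, bead number and exposure are unsettled. I would start with two hours in excess solution and one bead per explant, left until embryos appear. Refresh the beads if nothing happens. If crowded globules stall, try removing the beads sooner or lowering the concentration.

Change your scoring too. Record cotyledonary embryos and rooted plants per explant, since counting every globule rewards a treatment that may give no plants. Include solvent-only beads and a few explants on your inducer plates.

Those controls matter because the support for beads is qualitative, and pepper need not stall exactly as tomato does. The stall might reflect competition between embryos or too much transgene expression, and beads may help simply by lowering the total dose.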